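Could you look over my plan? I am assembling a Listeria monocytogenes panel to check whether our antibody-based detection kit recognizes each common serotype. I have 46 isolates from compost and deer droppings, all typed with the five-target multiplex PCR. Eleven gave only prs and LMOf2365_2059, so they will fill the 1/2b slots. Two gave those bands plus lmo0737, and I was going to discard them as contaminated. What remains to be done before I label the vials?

Confirm those eleven first, or you could credit the kit with detecting 1/2b when it was detecting something else. Your kit recognizes antigens, whereas the PCR detects marker genes that can come and go without changing them. The same two bands appear in ST782, a 4b clone lacking LMOf2365_1900, and in 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Another PCR would faithfully return the same pattern.

1. Give your inventory separate columns for bands, serotype and supporting method. Mark the eleven as provisional.
2. Keep the two odd isolates and check their purity. That three-band profile occurs in pure cultures and points toward 1/2a. With LMOf2365_1900 as well, it would indicate the 4b variant IVb-v1.
3. Have all thirteen tested with full O and H antiserum panels, which suits your purpose best. O antigens distinguish 4b from 1/2b, and H antigens distinguish 1/2a from 1/2b, so you need both.
4. Alternatively, sequence them and cluster them with references of known serotype by core-genome multilocus sequence typing (MLST). Expect 1/2a in lineage II and 1/2b in lineage I, but identify the clone, because ST782 is also lineage I. Ignore the software's PCR-serogroup call, which reads the same markers.
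5. Where results conflict, trust serology or core-genome placement. Inspect the marker and its flanking genes in any assembly to separate real loss from a gap. Avoid copying band patterns across a sequence type, since some vary internally.
6. If money is short, screen with seven-locus MLST or extra lineage-specific and 4b-specific targets, although those markers can move too. Label anything unverified "PCR profile IIb, serotype unconfirmed" and leave it off the panel.

The PCR is accurate for most common clones, but its error rate in material like yours is unknown. Estimate it by dividing the number of 1/2b-profile isolates reassigned by the number independently checked.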